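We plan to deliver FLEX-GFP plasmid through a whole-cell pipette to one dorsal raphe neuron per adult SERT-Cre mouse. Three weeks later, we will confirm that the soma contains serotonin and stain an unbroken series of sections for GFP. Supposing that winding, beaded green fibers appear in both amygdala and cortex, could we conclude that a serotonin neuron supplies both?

Best answer: Many would worry about losing branches between sections, but you are keeping every one.

What catches my eye is the reliance on a construct that should stay off in the wrong cells. Disabled things often keep working, as when an enzyme missing one anchor for its iron-sulfur cluster retains substantial activity once the cluster is rebuilt. After a bulk viral injection, Cre-independent expression labels some non-serotonergic neurons, whose axons can pass for serotonin fibers.

That requires other neurons to contain the reporter. You put DNA into just one, and identify that cell directly, so the green axons have no other possible source. Yes, you could conclude that it supplies both regions. Go ahead and trace its branches by GFP alone.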